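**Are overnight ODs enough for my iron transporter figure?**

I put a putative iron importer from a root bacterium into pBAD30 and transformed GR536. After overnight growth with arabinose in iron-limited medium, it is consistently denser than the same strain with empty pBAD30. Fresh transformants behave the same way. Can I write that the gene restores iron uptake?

**Best answer:** Not yet, because your comparison strain may be lysing. GR536 harbours prophage ϕ80, and empty pBAD30 boosts phage release a thousandfold or more. Simply interrupting the cloning site reduces lysis, so a useless gene could give your result every time.

Most importantly, add GR536 with no plasmid (omit the plasmid's antibiotic) and GR536 carrying an inactive version of your gene. If both match your construct, you have no evidence of rescue.

Follow all four cultures at six-minute intervals, with and without ample iron. Use a linear axis and examine OD600 below roughly 0.25, since lysed cultures can recover by morning. A dip despite ample iron argues against starvation. Spin down samples around that time, spot tenfold supernatant dilutions on sensitive and Δ*fhuA* lawns, and count viable cells. Plaques on only the sensitive lawn fit ϕ80.

Adopt the inactive construct as your baseline once it tracks the plasmid-free cells without collapsing. You cannot correct your old ODs from phage titres. An advantage specific to low iron would then show complementation, although claiming transport takes an uptake assay.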